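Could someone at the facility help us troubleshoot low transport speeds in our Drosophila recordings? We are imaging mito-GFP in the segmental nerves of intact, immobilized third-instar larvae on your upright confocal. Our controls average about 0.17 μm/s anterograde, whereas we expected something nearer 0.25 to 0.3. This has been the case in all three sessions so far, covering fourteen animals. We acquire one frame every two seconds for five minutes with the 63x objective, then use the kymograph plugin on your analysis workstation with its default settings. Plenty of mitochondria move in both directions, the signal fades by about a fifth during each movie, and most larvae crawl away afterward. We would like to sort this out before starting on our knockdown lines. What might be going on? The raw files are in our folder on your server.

My best bet is the analysis, since plentiful movement and larvae that crawl away suggest a healthy preparation. I haven't examined your files, but would check these in order.

1. The plugin may include pauses in its averages, whereas published speeds often cover only active runs. Mitochondria running at 0.28 μm/s but pausing 40% of the time average 0.17. Measure twenty uninterrupted anterograde runs by hand. If they give 0.25 to 0.3, match the plugin's pause threshold to your reference paper and reanalyze.

2. The defaults may use the wrong pixel size or frame interval. Compare both with the raw metadata, including zoom and actual timestamps. If manual and plugin speeds for identical segments differ by a constant factor, correct the calibration.

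3. If manual speeds are also low, the larvae may be cool. Measure the temperature at the slide and try a few at 25 °C.

4. Compression or anesthetic can slow transport without killing larvae. Add coverslip spacers, minimize any anesthetic, and finish within about 15 minutes of mounting.

Your bleaching is tolerable, though one frame per second at lower power would resolve brief pauses better. If everything checks out and 0.17 persists, accept it as your baseline and start the knockdowns, with controls in every session and the same nerve region and analysis settings throughout.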